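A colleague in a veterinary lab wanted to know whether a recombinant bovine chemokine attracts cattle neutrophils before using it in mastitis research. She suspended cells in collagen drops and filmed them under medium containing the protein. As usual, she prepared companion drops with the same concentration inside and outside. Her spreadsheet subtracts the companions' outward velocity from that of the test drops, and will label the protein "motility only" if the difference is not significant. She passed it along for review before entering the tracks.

Outward velocities in this assay arise from cells responding to free chemokine, which can differ from the amount added. Should collagen soak up some protein, the companion drops will also be poorer inside than outside. Both sets of cells would then be navigating, and the spreadsheet would cancel part of the effect it seeks. A weak response could lose around half its size, so a nonsignificant difference cannot justify "motility only".

This concern rests on limited observations in a single droplet system. Adsorption has not been demonstrated, and uptake by cells or boundary effects could play a part. She should look for the drift in her own material as follows.

1. Split each animal's cells among test drops, companions, blanks without protein and reversed drops with protein only in the collagen.
2. Film everything at one frame rate, with immobile beads to show how much apparent speed is jitter. Select a shared scoring period from a preliminary time course.
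3. Obtain v by averaging frame-to-frame changes in distance from the center and dividing by the frame interval. Obtain s in the same way from step lengths. Their ratio, v/s, is the chemotactic index.
4. Replace the key formula with v(test) − v(blank), once blanks prove essentially directionless. Base its confidence interval on animals.
5. Look for negative v in reversed drops. The sign matters, while the size may differ because those cells met the protein earlier.
6. Reserve s(companion) − s(blank) for the effect on motility.
7. Since sluggish blanks cannot expose movement artifacts, repeatedly pivot stimulated interior tracks at random about their first positions. The actual test v should lie above the values generated.
8. Display v(companion) in its own column. If it shows no drift, her original formula is reasonable. If it is positive, that formula gives only a conservative estimate.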